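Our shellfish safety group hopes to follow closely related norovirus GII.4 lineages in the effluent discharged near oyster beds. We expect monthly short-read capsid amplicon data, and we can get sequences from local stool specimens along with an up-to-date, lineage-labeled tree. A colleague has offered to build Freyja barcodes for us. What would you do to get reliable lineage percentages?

Accept the barcodes, then check them. In SARS-CoV-2, one barcode per lineage misplaces abundance among close relatives despite good coverage. WEPP does much better there by choosing haplotypes from a mutation-annotated tree, pruning, refitting and finally totaling by lineage. Norovirus might benefit too.

Leave your stool sequences out of the tree and use them to simulate known blends of neighboring lineages, matching your effluent depth and read quality. Score plain Freyja, Freyja pruned at 0.5% and refitted, and WEPP. Choose the simplest accurate option, and stay with your colleague's barcodes if they pass.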